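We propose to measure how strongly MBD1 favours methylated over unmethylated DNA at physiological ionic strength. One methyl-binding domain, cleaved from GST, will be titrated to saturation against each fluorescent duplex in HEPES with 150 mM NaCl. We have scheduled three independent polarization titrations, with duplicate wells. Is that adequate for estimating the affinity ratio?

Comparing similarly charged targets calls for some thought, since linked binding units can obscure a preference, probably by combining their nonspecific attractions. Triple-domain GST-MBD1 can lose its preference at 150 mM NaCl, requiring 400 mM and 1.5 µM protein to separate full from hemimethylation. Replication would not repair that.

Your protein, however, has one domain, and single domains already show some preference at 150 mM. The buffer suits your question, and three independent runs are reasonable. Laboratories' results are mixed, but your planned curves will themselves check the preference. Proceed as scheduled, fit each run separately, and report the ratio with its uncertainty.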